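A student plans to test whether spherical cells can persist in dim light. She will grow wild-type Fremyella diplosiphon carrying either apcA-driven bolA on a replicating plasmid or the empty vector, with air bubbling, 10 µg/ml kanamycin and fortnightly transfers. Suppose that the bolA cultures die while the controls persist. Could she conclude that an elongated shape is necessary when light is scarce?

Solution. Both strains receive equal selection, but only one has its resistance linked to a protein that harms in excess. Equal treatment can then have unequal effects, probably because selection favours higher plasmid numbers and so amplifies the harmful product.

Here the kanamycin is enough to account for the death of the BolA cultures. She would be attributing to shape and shade a loss that also occurs under ordinary lighting.

Although 10 µg/ml seems mild beside the 50 that the control tolerates, this overexpressor sustains only about 3.5. She should first titrate down to 3.5 and 2 µg/ml in normal light, inspecting supernatants for the blue or pink of lysis over several subcultures. One passage is insufficient, as it can put the limit about fourfold too high. Having confirmed plasmid retention and elevated BolA, she should compare both strains in normal and dim light at the same sustainable dose.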